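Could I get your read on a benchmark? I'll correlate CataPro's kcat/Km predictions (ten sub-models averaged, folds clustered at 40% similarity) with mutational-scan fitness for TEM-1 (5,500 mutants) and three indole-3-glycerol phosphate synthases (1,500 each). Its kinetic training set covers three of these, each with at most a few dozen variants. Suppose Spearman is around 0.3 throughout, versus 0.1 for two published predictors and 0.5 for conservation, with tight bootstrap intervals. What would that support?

I start by picturing one mutant enzyme in its cell. It has to fold, escape proteases and, for TEM-1, reach the periplasm before it meets any substrate. Many mutants fail along the way, while others lose some activity without slowing growth. Fitness therefore mixes abundance with catalysis. Could a model reach 0.3 just by recognizing generally damaging substitutions? I think it easily could, given that conservation reaches 0.5 without kinetic training.

I also wonder about leakage, since averaging all ten sub-models means that most have seen any enzyme in the training set, despite the clustering. But a few dozen variants amount to roughly 1% of the TEM-1 scan and 2–3% of a synthase scan. Memorizing them couldn't produce 0.3, and the uncovered enzyme performs equally well, so I doubt overlap explains the result.

I would conclude that CataPro modestly ranks mutant fitness in these two enzyme families, better than the two published predictors and clearly worse than conservation. That comparison stands, though it doesn't establish accuracy for kcat/Km itself, which needs measured kinetics. To see whether CataPro adds anything useful, I would check its correlation with fitness after controlling for conservation.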